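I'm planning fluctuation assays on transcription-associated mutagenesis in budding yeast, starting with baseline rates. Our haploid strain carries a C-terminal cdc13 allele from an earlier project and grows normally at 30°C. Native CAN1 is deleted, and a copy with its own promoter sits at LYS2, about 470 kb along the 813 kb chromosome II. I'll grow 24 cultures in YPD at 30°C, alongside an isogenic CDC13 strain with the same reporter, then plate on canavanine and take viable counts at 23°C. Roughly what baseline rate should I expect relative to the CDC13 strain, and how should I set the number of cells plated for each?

The main way your cdc13 allele could raise mutation rates is by partly uncapping telomeres, allowing resection to expose damage-prone single-stranded DNA. Normal growth at 30°C doesn't exclude a little of that. However, such resection mostly affects the terminal few to few tens of kilobases, and your reporter is about 343 kb from the nearer end. Native CAN1 can be lost along with the dispensable end of chromosome V, but you have deleted that copy, and a comparable truncation reaching LYS2 would remove essential genes and give no colony.

The allele could also distort the comparison through checkpoint arrest or poorer survival on plates. Normal growth argues against substantial arrest, and 23°C is the more permissive condition for a heat-sensitive allele. Because you select and take viable counts at the same temperature, each strain gets an appropriate denominator. Any effect of the LYS2 location is shared by both strains.

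I would therefore expect a ratio near one, with both rates around the usual CAN1 value of a few times 10⁻⁷ per cell division. That absolute figure is approximate, but good enough to size the experiment. At 2 × 10⁻⁷, a culture reaching 2 × 10⁷ cells has about four mutational events and a median of roughly ten resistant colonies, with occasional jackpots. A rate two or three times higher or lower would still be measurable with 24 cultures. You can reach that population in roughly 0.1 to 0.2 ml of YPD from about a thousand cells, and plate the whole culture on one standard canavanine plate.

There is little risk that this allele shifts the baseline enough to affect your plating. Go ahead as usual, plating about 1 to 2 × 10⁷ cells per culture for both strains, with a small aliquot diluted to give 100 to 200 colonies for viable counts.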